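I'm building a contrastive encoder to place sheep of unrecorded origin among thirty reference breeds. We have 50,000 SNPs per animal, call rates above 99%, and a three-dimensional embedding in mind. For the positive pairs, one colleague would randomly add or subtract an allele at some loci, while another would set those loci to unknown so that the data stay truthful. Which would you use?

Truthfulness has a side effect here: the network is told which entries were tampered with and can rely absolutely on the others. Wherever that holds, it can probably solve the matching task from each example's private signature. Concealed alterations spoil the signature and should push it toward features shared across a group.

In your flocks, the signature would be one ewe's exact genotypes, and the shared features would be her breed's allele frequencies. Training with unknowns alone could leave new sheep poorly placed, making purebreds look like crosses or members of another breed.

In strongly differentiated dog breeds, masking alone gives something like four times the held-out error of allele flipping, and more masking doesn't compensate. That evidence is narrow and its explanation untested. For your sheep and your panel, I suspect the same direction but can't promise the size.

I would make the allele changes your main augmentation, with unknowns added afterward as a supplement. Draw the two rates separately for each view, uniformly from about zero to 0.99, without capping them at realistic error rates. Turn selected homozygotes into heterozygotes, and selected heterozygotes into either homozygote at random. To settle it for sheep, train with masking only, flipping only and both, over several seeds, and classify held-out animals by their three nearest training neighbours. If the suspicion is right, the runs with flipping should lead by clearly more than a point.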